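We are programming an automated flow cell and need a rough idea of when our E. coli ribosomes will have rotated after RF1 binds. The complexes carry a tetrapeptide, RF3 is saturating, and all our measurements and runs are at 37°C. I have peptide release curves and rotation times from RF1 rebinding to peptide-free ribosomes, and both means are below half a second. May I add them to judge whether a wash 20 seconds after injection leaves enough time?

Yes, adding them is a sensible way to set this wash. The sum becomes badly misleading near 20°C, where ribosomes terminating for the first time spend tens of seconds in an activation step that rebinding ribosomes skip. You work at 37°C. Activation already takes under a second at 30°C, so there is no reason to budget for the long wait seen at room temperature.

1. Take the mean peptide release time from your curves. For a single exponential, this is the reciprocal of the fitted rate constant. Use data at saturating RF1 so that the value does not include waiting for the factor to arrive.

2. Take the mean interval from RF1 arrival to rotation in the rebinding traces, using the buffer and RF3 concentration intended for the automated runs.

3. Add the two means. Your figures give less than a second, so about one second is a reasonable round value for scheduling.

4. Add the time needed to fill the chamber and for RF1 to bind, because your program counts from injection. The mean binding time is 1/(kon·[RF1]), where kon is the association rate constant. You can also read the arrival times directly from a movie.

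5. Allow for the spread among molecules. For a roughly exponential wait, five times the mean covers about 99% of events. If delivery, binding, release and rotation together average two seconds, for example, ten seconds is enough and twenty is comfortable.

6. Watch the intersubunit FRET signal during the first routine run, and confirm that rotation has occurred well before the wash. This also tests the pump timing and gives you a direct check at 37°C, for which I have no precise planning value.

Provided that delivery and binding are prompt, keep the 20-second setting and go ahead with the data you have.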